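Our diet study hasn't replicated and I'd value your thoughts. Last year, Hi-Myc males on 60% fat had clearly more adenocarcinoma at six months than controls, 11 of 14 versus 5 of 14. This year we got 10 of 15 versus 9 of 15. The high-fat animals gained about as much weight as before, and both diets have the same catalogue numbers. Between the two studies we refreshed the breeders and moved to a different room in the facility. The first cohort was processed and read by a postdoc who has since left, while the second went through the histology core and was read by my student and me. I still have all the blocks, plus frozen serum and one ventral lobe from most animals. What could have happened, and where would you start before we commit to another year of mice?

I'd start by having one pathologist read both cohorts blind, recut at matched levels, using a written definition of invasion. Your controls moved most (36% to 60%), and I'd consider these causes in order:

1. Scoring or sampling changed. Florid PIN is easily called carcinoma, especially once it loses its muscle ring, and extra levels find more foci. Stain doubtful lesions for keratin 5 or p63, reserving definite carcinoma for infiltrating glands without basal cells and counting apparent microinvasion separately. If the cohorts converge on rereading, standardise on that method.
2. Chance inflated the first result. It was borderline (two-sided Fisher's p about 0.05), and both studies fit a modest effect.
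3. The breeders or room shifted the baseline. If the gap persists, check strain background by SNP panel and compare room health reports.

Measure invasive area too, since incidence saturates in six-month Hi-Myc mice, and save the frozen material for now. Any repeat needs randomised littermates, and detecting 50% versus 75% takes about 60 per group.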